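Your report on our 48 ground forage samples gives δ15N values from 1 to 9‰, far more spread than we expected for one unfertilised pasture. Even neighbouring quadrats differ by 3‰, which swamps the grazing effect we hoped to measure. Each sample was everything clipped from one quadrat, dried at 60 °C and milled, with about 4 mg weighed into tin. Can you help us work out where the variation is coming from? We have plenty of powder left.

Most of the spread is probably real, since whole quadrats mix species and excreta patches. The likely causes, in order, are:

1. Species composition varies. Legumes sit near 0‰, often well below neighbouring grasses. Low δ15N with high %N points to this, and the fix is to sample one common grass. In dry pasture, C4 herbs such as amaranths can sit a few per mil above C3 herbs. That doesn't hold everywhere, so if you have both, check whether δ15N rises with δ13C.
2. Urine and dung create patches, often enriched in 15N after ammonia loss. High δ15N with high %N suggests this, so avoid or record visible patches.
3. The powder is uneven, with leaf, stem and dead material separating. Ball milling to a fine flour fixes that.
4. The nitrogen peaks are small. At 1% N, 4 mg supplies only 40 µg, which can be marginal, so larger portions may help.

Start by plotting δ15N against %N, and we can check it against peak size and run order. Then send eight powders spanning the range, for triplicate runs as they are and after remilling, weighed to give about 100 µg N. Agreement within about 0.3‰, with unchanged values, places the variation in the field. Improvement only after remilling implicates the powder, while a shift in both sets points to measurement. Drying at 60 °C is fine.

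If it is field variation, try legume cover as a covariate for these data. Next time, pool green leaves from 10–15 spots per plot and compare paired grazed and ungrazed plots.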